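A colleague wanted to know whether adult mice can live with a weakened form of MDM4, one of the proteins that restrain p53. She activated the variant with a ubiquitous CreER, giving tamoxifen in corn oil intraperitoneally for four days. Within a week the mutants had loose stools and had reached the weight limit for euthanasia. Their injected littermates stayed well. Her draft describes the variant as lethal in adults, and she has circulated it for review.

Calling the variant lethal now could blame the genotype for deaths that also required the injection. When p53 is poorly restrained, tamoxifen in oil delivered into the abdomen may turn a tolerable stress into severe gut injury. The littermates lack that sensitivity, so their health cannot clear the procedure.

Before submitting, she should induce a few mutants and Cre-positive wild-type littermates subcutaneously at the same doses, with protocol approval. She should rotate sites over the back, check for leakage, weigh daily and examine the intestine 5 and 10 days after the first dose. She also needs allele-specific PCR and p53 staining on these animals and on saved tissue from the first group, since poorly switched mice could survive for a trivial reason.

If recombination is comparable and the new mutants stay well, the lethality depended on the route. If they sicken anyway, her claim is stronger. The artifact is known from limited work on E3-dead MDM2, so for her variant the pilot has to decide.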